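A colony on a plate containing 1% glycine can decide a cattle diagnosis. Such growth traditionally excludes the venereal subspecies of Campylobacter fetus. Some members of that subspecies withstand a little more glycine, however, so the cutoff probably contributes to missed infections.

Cell geneticists draw an equally sharp line when they seek the cause of heat sensitivity only among subtly altered essential proteins. A wholly disabled gene can be responsible, if cells need it only when hot. Both rules describe the familiar case well and dismiss real exceptions unexamined.

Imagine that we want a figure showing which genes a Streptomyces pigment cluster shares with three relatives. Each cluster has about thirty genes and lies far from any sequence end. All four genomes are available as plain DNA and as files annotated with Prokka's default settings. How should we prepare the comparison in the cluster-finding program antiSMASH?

An annotation has sharp lines of its own, with exceptions stranded beyond them. Like the tolerant isolate or the disabled gene, an enzyme gene overlapping a predicted RNA is dismissed without a hearing. Our figure would then understate what the clusters share.

Left at its defaults, Prokka sacrifices the whole coding sequence, even to a doubtful transfer RNA on the opposite strand, and antiSMASH reproduces the gap. Start from plain DNA for all four genomes, selecting `--genefinding-tool prodigal` so that genes are called afresh. Match them by protein similarity and order, and test each remaining gap by searching the DNA with tblastn.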